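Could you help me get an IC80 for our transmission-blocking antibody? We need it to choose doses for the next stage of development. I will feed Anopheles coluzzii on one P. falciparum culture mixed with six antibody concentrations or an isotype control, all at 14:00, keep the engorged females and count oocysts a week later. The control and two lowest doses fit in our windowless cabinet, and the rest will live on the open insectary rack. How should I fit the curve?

Change the housing before you fit anything. Your controls and low doses would be dark while your high doses were lit. An. coluzzii kept dark around the meal become infected more often and carry more oocysts, even with the same feeding hour and similar meal sizes. Your layout could therefore exaggerate blocking, giving too low an IC80 and an inadequate dose.

1. Give all cups one light schedule. Darken them at 11:00, feed under foil at 14:00, and hold them in opaque containers for about 18 hours afterwards. Then return all of them to a 12:12 cycle, which means lighting the cabinet or leaving it unused.
2. If you need both locations, use identical containers and put controls and every dose in each. Check temperature and humidity inside the containers.
3. Repeat over several independent feeds, using uniformly reared females of the same age.
4. Look for controls with at least 50% prevalence and at least five oocysts per midgut, and report both values.
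5. Fit counts with a negative binomial dose-response model, with random effects for feed and cup and zero inflation if needed. Fit prevalence as binomial too, since it saturates at high intensity. Inspect each feed separately.
6. Calculate inhibition as 100 × (1 − treated/control). The IC80 for intensity is the concentration at which the fitted mean count is 20% of the control mean. Give its confidence interval.

The evidence for the lighting effect comes from one laboratory, colony and parasite strain. To gauge it in yours, split each cohort and culture between dark and lit cups in one incubator over several feeds, compare meal sizes in a subsample, and fit lighting as a fixed effect. Do not use that estimate to rescue a curve from your original layout, where dose, location and light are entangled.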